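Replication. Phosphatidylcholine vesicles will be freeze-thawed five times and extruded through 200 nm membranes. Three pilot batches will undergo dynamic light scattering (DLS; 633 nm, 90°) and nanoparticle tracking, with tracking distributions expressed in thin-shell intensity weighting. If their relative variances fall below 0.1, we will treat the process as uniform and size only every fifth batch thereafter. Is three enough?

The number of batches matters less than the fact that the deciding statistic is a reweighted width. A weighting that plays down both ends of a distribution narrows every replicate alike, so repetition cannot expose the error.

The shell weight probably does this, since it crests near 217 nm and reaches zero near 336 nm. Converted variances typically run about 40% under the DLS polydispersity index, without bringing the means closer. Three concordant pilots could therefore justify reduced monitoring of a polydisperse process.

Please base the pilot on native, number-weighted distributions, estimated by iterative maximum likelihood. For each batch, compare the mean with the DLS cumulant diameter, and the variance divided by the squared mean with the index. The widths should usually agree within 0.05. Choose the replicate number from the scatter in those values, and reduce monitoring only if both widths support uniformity.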